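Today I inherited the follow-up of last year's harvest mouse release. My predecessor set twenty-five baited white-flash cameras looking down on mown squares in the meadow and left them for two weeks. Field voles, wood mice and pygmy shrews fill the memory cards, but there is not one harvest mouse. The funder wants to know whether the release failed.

Would these stations have seen a thriving colony? Harvest mice spend much of their time climbing stems and may seldom cross a mown square. The other animals cannot answer that for me. Julia Creek dunnarts are a warning here, since overhead flash cameras that readily record their neighbours can yield only around a tenth as many detections per night as box traps. That pattern is not consistent across research groups, so I have to test it for harvest mice.

I will borrow a meadow with an established colony and switch between our camera design and live traps on the same grid, lifting the camera bait on trapping nights. For each method, p is the number of independent harvest mouse detections over working trap-nights.

Our 350 camera-nights had a chance P = 1 − (1 − p)^350 of finding a similar colony, and less for a small one. If P is low, I will tell the funder that the outcome is unknown and request at least ln(0.05)/ln(1 − p) trap-nights with the better method, aiming for a 95% chance.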